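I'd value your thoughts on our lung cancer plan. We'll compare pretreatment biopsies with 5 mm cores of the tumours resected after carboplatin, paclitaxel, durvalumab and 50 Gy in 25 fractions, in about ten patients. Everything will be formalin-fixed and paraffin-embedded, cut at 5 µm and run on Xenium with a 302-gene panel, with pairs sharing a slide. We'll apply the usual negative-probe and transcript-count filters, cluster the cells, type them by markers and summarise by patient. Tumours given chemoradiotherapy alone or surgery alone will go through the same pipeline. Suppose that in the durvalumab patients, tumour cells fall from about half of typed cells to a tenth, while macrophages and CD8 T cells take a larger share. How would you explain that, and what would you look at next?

Treatment damage could make tumour cells fail the filters or be mistyped. To turn a half into a tenth by dropout alone, however, about eight in nine tumour cells would have to disappear selectively. That is unlikely in viable tissue, since Xenium probes tolerate fragmented RNA and typing draws on several markers. Necrotic areas will yield little, but that reflects real cell death. Comparing excluded cells with an H&E stain of the same section would readily expose any large loss.

The proportions also constrain one another. When tumour cells fall from 50% to 10%, everything else rises from 50% to 90%, so macrophage and CD8 shares would grow about 1.8-fold without any recruitment. This limits claims about infiltration, but leaves the tumour depletion intact. Core placement adds variation, although a consistent fivefold fall is unsurprising after this regimen and can be checked against the pathologist's assessment of the whole tumour bed.

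The likeliest explanation is a real treatment response, in which tumour cells have been killed, leaving a bed of stroma, debris-clearing macrophages and T cells. The next step is to measure each cell type per square millimetre and as a share of non-tumour cells, by patient. Because chemoradiotherapy alone can produce this pattern, that group provides the test of durvalumab's contribution, while surgery-only cases help gauge differences between biopsies and resections. Then, as the panel allows, examine CD8 proximity to residual tumour, cytotoxic and exhaustion markers, macrophage states, and antigen presentation and PD-L1 in surviving tumour cells, relating these to pathological response.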